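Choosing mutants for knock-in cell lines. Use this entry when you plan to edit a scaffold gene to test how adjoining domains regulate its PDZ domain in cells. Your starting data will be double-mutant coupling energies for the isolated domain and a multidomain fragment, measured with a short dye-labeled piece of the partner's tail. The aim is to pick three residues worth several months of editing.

Most people would edit the three residues whose couplings differ most between constructs. That ranking may hold only for the probe. For PSD-95 PDZ3, largely opposite maps with short dansylated CRIPT become weaker and more similar when the peptide is natively extended. The evidence covers one system and leaves open whether residues or dye placement is responsible, so check yours before editing.

1. Obtain a natively extended probe, even if its affinity matches the short one's. Equal affinities don't guarantee equal couplings.
2. Choose a peptide substitution measurable in both probes, so the cycles are comparable.
3. Repeat every cycle in both constructs with the long probe. This doubles the binding work and is the step that protects your shortlist.
4. For biphasic binding, take on and off rates from one conformation, because mixed pairs give a false Kd.
5. Subtract isolated from multidomain couplings for each probe, with replicated cycles and propagated errors. Given errors near 0.1 kcal/mol each, gaps under about 0.3 could be noise.
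6. Rank only differences shared by both probes, since the comparison doesn't identify either map as physiological. Take your editing candidates from that ranking.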